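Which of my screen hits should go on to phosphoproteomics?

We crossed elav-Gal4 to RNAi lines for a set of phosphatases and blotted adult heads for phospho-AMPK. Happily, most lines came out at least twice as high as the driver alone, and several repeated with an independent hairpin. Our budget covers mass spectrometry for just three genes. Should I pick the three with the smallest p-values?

Rebuild the hit list before spending that money. A hairpin driven in neurons can lift head phospho-AMPK about two- to threefold without targeting any fly gene. Your p-values therefore mix phosphatase loss with hairpin expression, and independent hairpins share the same problem.

Cross elav-Gal4 to a luciferase hairpin matched for background, vector, hairpin type and insertion site, and to two or three hairpins against genes unrelated to AMPK. Rear these with your candidates and parental controls, then measure phospho-AMPK, total AMPK and a loading control on shared gels.

Score each candidate as its normalized signal divided by the luciferase-hairpin signal, and test that contrast with a confidence interval. If a candidate were 2.5 times driver-only and luciferase were also 2.5, its score would be 1.0.

Advance only genes clearly above the spread of control hairpins, ideally after confirmation with a mutant, even if fewer than three qualify. The rest remain unresolved. The artifact has not been widely characterized, so take your cutoff from your own controls.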